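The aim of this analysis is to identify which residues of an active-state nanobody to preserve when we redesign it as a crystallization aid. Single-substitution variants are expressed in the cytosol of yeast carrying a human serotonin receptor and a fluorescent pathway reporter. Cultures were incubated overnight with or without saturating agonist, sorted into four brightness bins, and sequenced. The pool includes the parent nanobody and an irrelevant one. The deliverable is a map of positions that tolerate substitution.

We will establish the direction of the parent's effect before scoring any variant. Assuming that dimmer means tighter binding could invert the map. A pocket binder competes with G protein but may also chaperone receptor to the surface, sometimes raising output twofold to more than tenfold. Other pairs inhibit.

1. Estimate each variant's mean fluorescence from its bin frequencies, weighted by cells sorted, and subtract background.
2. Calculate parent-to-irrelevant ratios separately with and without agonist, and confirm them in individual cultures below reporter saturation.
3. Score stimulated output as log(variant/irrelevant) divided by log(parent/irrelevant). One means parent-like and zero means no effect, whichever direction applies. If the parent resembles the control, we will not score.
4. Flag variants with raised basal output, and preserve positions where substitutions push scores toward zero.
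5. Retest key variants for expression, receptor specificity and agonist-affinity shift, since scores are not affinities.

The chaperoning explanation rests on limited, correlational evidence. We will check whether surface receptor tracks output across selected variants.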